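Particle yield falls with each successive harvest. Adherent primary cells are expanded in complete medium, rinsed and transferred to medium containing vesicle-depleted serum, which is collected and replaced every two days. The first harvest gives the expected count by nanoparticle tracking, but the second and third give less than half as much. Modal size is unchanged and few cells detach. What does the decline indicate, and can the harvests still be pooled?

Most likely the first harvest is inflated by bovine particles left over from the complete medium, which rinsing removes incompletely. Nanoparticle tracking cannot distinguish these from your cells' vesicles, so the later counts may be closer to true output. The other main possibility is that secretion falls as cells become confluent or go quiescent in depleted serum. Neither unchanged size nor continued attachment rules that out.

To separate these, give parallel flasks either your usual rinse or three rinses plus a 12 to 24 hour washout in depleted medium, which you discard. Count viable cells at each harvest, subtract a cell-free medium blank and compare particles per cell. Also sample just after the medium change, since an immediate excess over the blank points to carryover.

If the washout flattens the series, keep it. If output still falls, start at 60 to 70% confluence and stop after two harvests. Should the cells stall while subconfluent, try another depleted serum or take one harvest from more flasks. Depletion through 100 kDa filters strips much of the protein and growth factors, which slows some cell types, so if yours was made that way, compare growth in ultracentrifuged serum.

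Keep the existing harvests separate for now. Pooling is reasonable for bulk material if viability stays above about 90% and syntenin or CD81 signal per particle is comparable. A weaker signal in the first suggests contamination, so pool only the later two. For omics or functional comparisons, use one fixed collection window.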